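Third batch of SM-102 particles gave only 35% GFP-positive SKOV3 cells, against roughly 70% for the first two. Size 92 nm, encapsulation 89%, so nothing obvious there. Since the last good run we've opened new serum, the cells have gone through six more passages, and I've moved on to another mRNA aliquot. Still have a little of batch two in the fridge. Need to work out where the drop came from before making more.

My first suspect is the mRNA aliquot, since degraded RNA can still give normal size and encapsulation. Serum comes next, especially if the lot changed, then the cells. The quickest way to separate them is one plate using the leftover batch two.

1. Test batches two and three side by side in old and new serum, if any old remains. Use your usual dose and a third of it, in duplicate, with untreated controls. Remeasure encapsulated RNA first so the doses match, and check batch two's size, since it has been sitting.
2. On the same plate, transfect the new mRNA aliquot and a trusted one with a reagent such as MessengerMAX, at about 100 ng per 96-well well. Check integrity on a Bioanalyzer or denaturing gel too.
3. Thaw early-passage cells today, so they're ready if needed.

If batch two still gives about 70% and batch three stays low, the problem is in the preparation. If the new aliquot also performs poorly with the reagent, replace it and make single-use aliquots. If the RNA is fine, make fresh lipid stocks and acidic buffer, since aged SM-102 can reduce activity without changing size.

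If both batches improve in old serum, go back to that lot or screen replacements. Without old serum, borrow a proven lot or try about 1 µg/mL ApoE, although rescue by ApoE is only suggestive.

If both are low in either serum, test for mycoplasma and compare with the fresh thaw after two passages, dosing at 60 to 70% confluence. Batch two may also have faded in storage, so a low result from it alone doesn't convict the cells. Normal expression with the transfection reagent would make the particles more suspect.

If both give 70%, the bad run was probably a dosing or cell density problem, and you can carry on after one repeat. Should it remain unclear, make a small pilot with fresh RNA and lipids before scaling up.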